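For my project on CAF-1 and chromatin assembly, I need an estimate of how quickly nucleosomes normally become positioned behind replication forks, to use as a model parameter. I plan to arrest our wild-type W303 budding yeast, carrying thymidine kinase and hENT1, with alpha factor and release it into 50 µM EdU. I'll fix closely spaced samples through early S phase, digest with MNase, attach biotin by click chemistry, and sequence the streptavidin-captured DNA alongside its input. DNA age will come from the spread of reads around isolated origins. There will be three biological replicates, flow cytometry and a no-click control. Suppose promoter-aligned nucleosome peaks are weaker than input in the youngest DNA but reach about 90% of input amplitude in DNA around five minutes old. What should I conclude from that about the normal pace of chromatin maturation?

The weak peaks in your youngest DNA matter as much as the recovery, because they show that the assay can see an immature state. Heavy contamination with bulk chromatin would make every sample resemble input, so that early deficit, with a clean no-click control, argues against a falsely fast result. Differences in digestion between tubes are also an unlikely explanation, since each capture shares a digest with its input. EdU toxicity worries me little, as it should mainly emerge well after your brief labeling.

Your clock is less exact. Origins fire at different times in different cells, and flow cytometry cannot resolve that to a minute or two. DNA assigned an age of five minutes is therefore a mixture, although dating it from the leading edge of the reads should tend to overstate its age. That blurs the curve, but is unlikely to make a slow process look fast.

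Could the procedure itself have made the pace abnormal? That would be a real concern if the cells struggled through S phase after release, as a strain already defective in chromatin assembly might when given a thymidine analogue. Stalled forks would disturb both the chromatin and your conversion of distance into time. But you are measuring wild type in the first minutes of its first labeled S phase, and your flow cytometry will already show whether release and replication proceed on schedule. Nothing in the result you describe points to such trouble.

I would take it at face value. Nucleosomes are less well positioned immediately behind the fork, and their organization around promoters is normally largely restored within about five minutes of replication. Enter five minutes in the model as the approximate time to reach 90% of input amplitude, with an uncertainty that reflects the spread among replicates and the fork speed used to date the DNA. You can go ahead with the experiment as designed.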